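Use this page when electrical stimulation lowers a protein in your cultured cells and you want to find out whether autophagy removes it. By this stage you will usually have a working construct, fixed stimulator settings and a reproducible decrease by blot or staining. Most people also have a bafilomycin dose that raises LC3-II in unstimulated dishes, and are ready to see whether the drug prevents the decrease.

The dose was tested with the current off, but your conclusion depends on its working with the current on. Stimulation can return LC3-II nearly to vehicle levels despite bafilomycin. The evidence is narrow and the mechanism unknown, so test your own setup.

1. Plate vehicle-sham, bafilomycin-sham and bafilomycin-stimulated dishes, preferably adding vehicle-stimulated ones. The stimulated drug arm matters most, because it supplies what the pilot lacks.

2. Use cells carrying your construct, with empty-vector cells if possible, because overexpression can alter the response.

3. Leave the drug in throughout, so that washout cannot explain a decline. For a six-hour exposure, stimulate during hours five and six.

4. Harvest all dishes the moment stimulation ends. A delay could let markers return and make the block look intact.

5. Blot LC3-II and normalize to a loading control. Treat p62 as secondary, because its smaller shift is easily missed.

6. Verify the drug-induced rise in sham dishes, then compare the two bafilomycin arms. With four arms, divide the rise over vehicle under stimulation by the rise over vehicle under sham. A ratio well below one, given your replicate spread, leaves the block unverified.

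7. Investigate any fall, since it could reflect resumed degradation, reduced autophagosome formation, inactivated drug or injury. Measure viability, and assess lysosomal acidity with a pH-sensitive probe. Stimulate cell-free medium containing the drug, then put it on fresh cells to see whether it still works.

8. If necessary, change the dose or switch to lysosomal protease inhibitors or ATG7 depletion. Validate each under stimulation too. These remedies, like the checks in step 7, are reasoned but untested.

9. Interpret your protein last. If the block holds, the usual comparison applies, and continued loss argues against autophagy. Otherwise, record the route as undetermined, because falling LC3-II does not prove autophagic clearance either.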